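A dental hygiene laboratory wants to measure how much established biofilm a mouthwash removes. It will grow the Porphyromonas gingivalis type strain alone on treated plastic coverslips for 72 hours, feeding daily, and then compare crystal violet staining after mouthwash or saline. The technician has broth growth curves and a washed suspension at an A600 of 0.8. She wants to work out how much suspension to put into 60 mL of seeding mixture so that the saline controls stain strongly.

Most people would first seed at an A600 of 0.1 to 0.3, reasoning that a slow grower needs a head start. Following the signal back to its source shows what this overlooks.

The reading consists of background plus dye bound to whatever survives feeding and rinsing. Roughly speaking, corrected stain is proportional to biomass produced × fraction retained. Broth curves describe only production. Adding cells is sure to help only if retention holds up, and with this strain on bare plastic, heavier seeding can reduce or abolish the final biofilm. A start of 0.01 leaves enough cells to establish even with daily medium changes.

Dilution conserves cells, so stock volume × stock A600 = final volume × 0.01. Here the stock volume is 60 × 0.01 ÷ 0.8, or 0.75 mL. The procedure follows.

1. Reduce brain heart infusion containing hemin and menadione for 48 hours or longer.
2. Prepare the stock from a 48-hour anaerobic culture, washed once in PBS and taken up in that medium.
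3. If it reads 0.8, bring 0.75 mL up to 60 mL and dispense over the coverslips.
4. Grow anaerobically for 72 hours, exchanging about three-quarters of the medium each day.
5. Give one gentle PBS rinse before applying mouthwash or saline.

The best density cannot be deduced exactly. The inverse trend rests on one laboratory's unquantified experience, and nutrient exhaustion and loose settling are only possible explanations. Therefore, seed three independent cultures at 0.003, 0.01, 0.03, 0.1 and 0.3, and select by retained stain minus a medium-only coverslip. Support the choice with species-specific qPCR, which includes dead cells and extracellular DNA. Reassess for any new strain, medium, surface or growth period.

The same two factors explain bare controls. Clear wells point to production, so examine viability and anaerobiosis. Turbid wells point to retention, so lower the inoculum first.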